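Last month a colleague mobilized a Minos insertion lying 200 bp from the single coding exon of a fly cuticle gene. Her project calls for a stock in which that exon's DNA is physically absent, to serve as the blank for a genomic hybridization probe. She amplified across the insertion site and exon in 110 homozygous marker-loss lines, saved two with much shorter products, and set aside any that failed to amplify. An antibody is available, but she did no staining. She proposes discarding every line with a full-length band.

Her plan is sound, and she can discard those lines.

A full-length band is a poor reason to drop a line when the aim is to recover any loss-of-function allele. An excision chromosome can keep its exons yet yield no detectable protein, perhaps because of a small change far from the insertion. In that kind of screen, a good antibody should be used on every line first.

Here, however, the stock must lack the DNA that the probe binds. Her amplicon spans that DNA, so PCR measures the very property she needs. A line with no protein and an intact exon would still hybridize and would be useless as a blank. Staining would add no suitable candidates.

She should sequence the two short products to locate the breakpoints and confirm that the entire probe target is gone. If neither deletion is large enough, she can try primers farther out on the lines that failed to amplify. Finally, she should hybridize the chosen stock's DNA beside parental DNA to verify the blank.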